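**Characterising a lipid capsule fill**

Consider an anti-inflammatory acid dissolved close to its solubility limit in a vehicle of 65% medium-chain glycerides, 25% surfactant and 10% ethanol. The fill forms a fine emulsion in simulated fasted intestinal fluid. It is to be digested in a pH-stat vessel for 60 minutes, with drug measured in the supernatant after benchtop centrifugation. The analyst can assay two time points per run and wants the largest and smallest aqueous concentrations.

Aqueous concentration in such a test can start high, fall sharply and then partly recover. Undigested droplets remain in the supernatant, so nearly all the drug may initially count as aqueous. Early digestion can drive it into a transient dense oil and precipitate, a loss that the endpoint may conceal. Therefore, take the high sample immediately before enzyme addition and the low sample about 5 minutes after it. Stop lipase promptly, spin both identically and pipette clear of the bottom oil. Because few drugs have been examined, check the timing with a preliminary time course.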